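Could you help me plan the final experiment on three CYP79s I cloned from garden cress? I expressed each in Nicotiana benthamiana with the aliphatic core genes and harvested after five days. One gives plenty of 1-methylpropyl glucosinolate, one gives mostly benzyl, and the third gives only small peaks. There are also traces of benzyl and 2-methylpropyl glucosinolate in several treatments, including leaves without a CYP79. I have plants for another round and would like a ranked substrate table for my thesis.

The traces need the most care. You might be tempted to subtract the no-CYP79 values, but host background can disappear once an active CYP79 is present. A trace of the same size in a candidate leaf could then be wholly the candidate's work, and no amount of replication would stop subtraction from deleting it.

First, repeat the no-CYP79 treatment and add two active controls. CYP79D2 uses valine and isoleucine, so it will show what happens to benzyl background. CYP79A2 uses phenylalanine and does the same job for 2-methylpropyl. Hold downstream genes and each strain's dose constant, and quantify every product throughout.

Second, build the table from unsubtracted values, with the controls and detection limits in adjacent columns.

Third, compare each active control with the no-CYP79 leaves. A drop rules out a fixed blank for that product. Your abundant products will barely be affected. Do not subtract the active controls instead. Suppression rests on few observations with strong enzymes, and your third candidate may suppress much less.

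Fourth, where you need an attributed amount, quote max(0, M − B) to M, with M the candidate mean and B the no-CYP79 mean. If M were 1.8 nmol/g and B were 0.8, you would write 1.0–1.8 nmol/g. Sampling error is additional, and this assumes the candidate does not boost host production.

Fifth, mark significant excesses over B as supported and matches as unresolved. Should your first enzyme retain benzyl while a similarly active CYP79D2 eliminates it, weak phenylalanine use is plausible. Look for the oxime in microsomes supplied with phenylalanine only.

Finally, run everything with the aromatic core genes too before ranking or excluding substrates. Both sets handle both classes, but switching can change a yield severalfold and might change your weak enzyme's top product. Give chain elongation genes their own treatment. State in the caption that each profile holds for this host and pathway, leaving the roles in cress open.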